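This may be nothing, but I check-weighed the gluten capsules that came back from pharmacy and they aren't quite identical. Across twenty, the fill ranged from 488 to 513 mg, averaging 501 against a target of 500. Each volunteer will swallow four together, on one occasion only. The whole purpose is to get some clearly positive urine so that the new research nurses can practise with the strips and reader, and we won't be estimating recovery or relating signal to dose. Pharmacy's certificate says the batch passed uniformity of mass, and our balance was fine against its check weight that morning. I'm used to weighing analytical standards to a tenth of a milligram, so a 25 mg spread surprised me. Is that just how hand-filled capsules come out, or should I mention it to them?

That is normal for hand-filled capsules, and there's no need to mention it to pharmacy. Your fills are all within about 3% of the mean, comfortably inside the usual pharmacopoeial limit of 7.5% for capsules of this weight. They are generally filled by volume, so small differences in powder packing give a spread you would never see with individually weighed standards.

Four capsules will deliver between about 1.95 and 2.05 g even at the extremes, which makes no difference to getting positive urine for training. Use them as they are. Collecting about four to eight hours after the dose, without heavy drinking beforehand, gives the nurses the best chance of clear lines.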